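If you switch something off and the effect persists, was that thing irrelevant?

Consider the white blood cells called neutrophils. To record their faint positive-ion currents, researchers suppress a competing channel by replacing its usual cargo, chloride, with a larger ion. The substitute still trickles through, and the resulting current can be credited to the wrong channel.

Or consider plant cells given a chemically inducible gene for making a growth hormone. Without any inducer, the gene leaks enough to stimulate growth. Measured against this supposedly inactive culture, turning the gene on can seem useless or even harmful.

Each "off" is really a low setting, and the measurement is sensitive enough to feel it.

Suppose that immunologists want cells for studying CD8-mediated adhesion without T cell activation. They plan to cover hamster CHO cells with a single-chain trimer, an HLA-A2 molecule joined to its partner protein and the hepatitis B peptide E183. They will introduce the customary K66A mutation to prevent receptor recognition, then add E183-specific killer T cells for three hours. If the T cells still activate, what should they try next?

This plan also trusts a partial obstacle to be a complete barrier, when a trickle may be all that the detector needs. The mutant resembles the substitute ion, and the T cells, like the hormone-sensitive plant cells, probably respond strongly to what remains. Blaming adhesion for the activation could end a workable project.

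There is no dial to turn lower here, so the remedy is a different mutation. K66A, like several other changes, leaves these T cells responsive, and it can reduce another trimer's surface display even with the peptide attached. V152E, which replaces valine 152 with glutamate, silences both these cells and an unrelated receptor. The team should build it, match its surface level to the original's, and check that three activation markers, CD107a, IFN-γ and TNF, all fall to the levels seen with untransfected cells.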